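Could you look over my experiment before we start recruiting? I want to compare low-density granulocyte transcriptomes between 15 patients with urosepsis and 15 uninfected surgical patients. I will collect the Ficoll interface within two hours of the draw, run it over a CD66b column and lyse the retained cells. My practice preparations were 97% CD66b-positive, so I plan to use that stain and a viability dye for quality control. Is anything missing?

A 97% reading arises because the column retains cells bearing CD66b and your stain then counts that same marker. Septic PBMCs can contain two such populations: bright CD14⁻CD15⁺ granulocytic cells and dim CD14⁺CD15⁻ monocytic cells. Your check accepts both.

The essential addition is therefore CD14, on every preparation. Stain aliquots from before and after the column for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. Draw a scatter gate wide enough for monocytes, then view live singlets on CD66b versus CD14. Use fluorescence-minus-one controls for positivity and the visible clusters to divide dim from bright. CD15 may separate them poorly. Record both percentages for each patient, since too little is known to predict them.

As your question concerns granulocytes, sort CD66b-high CD14⁻ cells for lysis, or remove CD14⁺ cells before the column and restain the product. Treat both groups identically. Monocytes generally yield more RNA than mature neutrophils, so even a modest imbalance could look like granulocyte gene regulation. Label any unseparated sample "CD66b⁺ cells enriched from PBMCs" and give its composition.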